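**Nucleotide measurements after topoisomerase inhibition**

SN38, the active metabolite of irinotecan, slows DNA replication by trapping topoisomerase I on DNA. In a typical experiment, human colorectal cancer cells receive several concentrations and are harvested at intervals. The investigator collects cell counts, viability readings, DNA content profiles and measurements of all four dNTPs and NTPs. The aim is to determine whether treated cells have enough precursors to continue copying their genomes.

Begin with the balance d[dNTP]/dt = synthesis − incorporation into DNA − other losses. If ribonucleotide reductase continues working while forks slow, pools should grow until feedback or breakdown catches up. With SN38, the gain may lie mainly in dATP and dTTP. Results vary across laboratories, so verify the response of each dNTP in the line being used.

Two convenient readouts can conceal this gain. Amounts per unit biomass fall when dead cells leak their contents. Ratios to NTPs fall when NTPs increase, and SN38 can raise major NTPs per cell roughly two- to threefold. Either effect resembles impaired synthesis.

The choice of denominator is therefore decisive. Calculate total NTPs per intact cell for every condition. Only where this stays constant should treated and control dNTP/ΣNTP ratios be compared. Elsewhere, compare dNTP amounts per intact cell.

Interpret the four pools together, alongside absolute amounts and any shift toward early S phase. Maintained or enlarged pools argue against general precursor starvation, while several substantial losses point toward limited supply.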